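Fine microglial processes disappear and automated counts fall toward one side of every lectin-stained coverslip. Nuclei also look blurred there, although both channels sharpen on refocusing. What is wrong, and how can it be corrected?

The sample is most likely tilted relative to the focal plane. Both channels blur together and recover on refocusing, so the staining is fine. Thin processes vanish first with defocus, and blurred cells then fall below the detection threshold.

To locate the tilt, note the best-focus position on opposite sides of a coverslip, then rotate the slide 180 degrees and repeat. If the slope stays the same relative to the stage, suspect the microscope. If it reverses, suspect the mounting. Work through these fixes in order.

1. Reseat and level the stage insert, which is the likeliest culprit when every coverslip is affected. Check for dried mountant, a label under one end of the slide, or a clip lifting it. Adjust the leveling screws until a flat reference slide stays sharp across the scan area.
2. If the slope follows the slide, the coverslips are probably sitting on a wedge of mountant. Use about 5 to 8 µL for a 12 mm coverslip and let it cure flat. Existing coverslips in aqueous mountant can be soaked off in PBS and remounted.
3. If one side of each individual image stays blurred after leveling, check that the objective and camera are seated properly, then ask the facility to check alignment.

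For any remaining slope, use a focus map with five to nine points per coverslip, or autofocus on DAPI at every field with a fixed offset for the lectin channel. If focus varies within a field, collect a short z-stack spanning both extremes, at about 1 µm steps for a typical 20x objective, and apply the same projection to every sample.

Reimage the affected coverslips, because lowering the threshold won't recover lost processes and will add false objects. If that is impossible, analyze only the sharp region, using the same rule for all groups. Finally, plot counts against stage position and hand-count a few fields on each side to confirm that the gradient has gone.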